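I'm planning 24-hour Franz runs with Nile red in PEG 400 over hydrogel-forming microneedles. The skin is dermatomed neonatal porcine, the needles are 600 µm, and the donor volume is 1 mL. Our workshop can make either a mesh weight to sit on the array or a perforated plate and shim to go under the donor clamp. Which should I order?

Best answer: You're pouring liquid over something you've only just seated, and a weak grip often doesn't survive that. Rinsing newly seeded gene-delivery arrays, for example, seems to mix up their printed spots, possibly by moving vector or cells.

Your movable part is the patch. Under a loose weight its needles can slip out before absorbing skin water, and they hardly swell in PEG 400. You would get blank replicates and underestimate delivery.

Order the plate. Ask for rigid 0.5 mm steel with about 60 mm² open centrally, plus a 0.5 mm shim surrounding the array so it can swell. Insert the needles, clamp the stack, and add the dye last. Check afterwards that they're swollen and embedded.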